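A time limit that suits quick performers can disqualify others that would succeed later.

Yeast cells nearing the end of growth take hours to deliver a surface dye to their digestive compartment, a journey that growing cells finish in thirty minutes. The reason is unknown, but inspection at thirty minutes suggests failed delivery.

Some rats working for nicotine single out the correct lever only after initial training, possibly because the price per dose rises. Dismissing them early undercounts learners. These cases share a scoring error, though no known mechanism.

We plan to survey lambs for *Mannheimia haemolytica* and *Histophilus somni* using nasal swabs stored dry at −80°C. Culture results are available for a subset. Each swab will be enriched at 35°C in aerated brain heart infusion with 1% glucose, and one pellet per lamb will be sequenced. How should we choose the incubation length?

Organisms with different lags will face one deadline, so the slowest risks being reported absent.

| Part | Yeast | Rats | Lamb swabs |
|---|---|---|---|
| Tempting guide | Growing cells | Early learners | Total growth |
| Late case | Older cells | Late learners | Possibly *H. somni* |
| False verdict | No delivery | No learning | No carriage |

Unlike separately tested rats, bacteria in one broth compete, so extra time may reduce a target's share.

In cattle swabs, limited evidence shows that *H. somni* can increase in this medium despite its stated CO₂ and supplement requirements. It peaks near 14 hours, whereas *M. haemolytica* levels off at 8 and total 16S at 10. For lambs, that is only a suspicion, to be checked as follows.

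- Incubate known positives and negatives individually in 14 mL.
- Pellet 1 mL at zero and two-hourly from 8 to at least 16 hours, extending if signals keep rising.
- Plot species-specific qPCR results by culture status.
- Choose the hour when targets are jointly highest and positives stand apart from negatives.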